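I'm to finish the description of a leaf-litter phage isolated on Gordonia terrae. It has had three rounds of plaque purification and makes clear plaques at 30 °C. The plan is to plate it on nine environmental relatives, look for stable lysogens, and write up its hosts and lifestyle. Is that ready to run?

Every test here observes the whole tube, yet every conclusion names one occupant. With two occupants, one can contribute an ability the other lacks or conceal one it has.

A second phage could add strains to my host list. A lytic companion could also kill lysogens, leading me to call a temperate phage virulent. Three pickings can leave unrelated phages together, possibly stuck to each other or supplied by a host prophage.

I'll therefore add a de novo assembly of this lot, checking every well-covered contig, and electron microscopy of many intact particles. If I find two genomes and two well-separated tail lengths, I'll compare tape measure gene lengths for a provisional match. Plaques from each host will get genome-specific PCR, with uninfected lawn as the control. Without those checks, I can write only that the lysate plaqued on these strains and its purity wasn't independently confirmed.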